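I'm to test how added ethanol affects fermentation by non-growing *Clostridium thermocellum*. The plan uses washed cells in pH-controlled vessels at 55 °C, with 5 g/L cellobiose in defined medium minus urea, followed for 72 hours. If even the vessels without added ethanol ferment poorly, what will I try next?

Acid build-up would be most people's first guess, but the pH control rules it out.

I'm more struck that the stress is being tested on top of a depleted diet. A shortage can depress performance by itself and make a treatment look harsher than it is. I remember that separated, early-weaned mouse pups have high stress hormone on recovery gel but near-normal levels on moist chow, possibly because the gel malnourishes them.

My equivalent of the gel is nitrogen-free medium. In it, fermentation gives out after about a day with half the cellobiose left, perhaps because glycolytic enzymes depend on ammonium. I'd lose my baseline, and might blame ethanol for some of the damage.

So I'll restore urea and make sulfur limiting, with no sodium sulfate and cysteine down tenfold to 0.01 g/L. I'll wait out about one doubling and add ethanol at the plateau. Ethanol increases glucose release, so I must base rates and yields on moles of cellobiose consumed minus half the moles of glucose released. Rates sink quickly at 55 °C, so I'll compare doses within each time interval.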